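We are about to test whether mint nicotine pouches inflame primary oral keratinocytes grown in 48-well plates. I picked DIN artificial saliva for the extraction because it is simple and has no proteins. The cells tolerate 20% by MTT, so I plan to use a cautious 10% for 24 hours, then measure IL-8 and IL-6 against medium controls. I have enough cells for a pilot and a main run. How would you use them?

Your 10% was justified by MTT alone, which cannot tell you whether cytokines are disturbed. Keratinocytes can stay fully viable while DIN saliva, over 5–20%, pushes IL-8 steadily upward to something like 15-fold.

Spend the pilot on pouch-free saliva at 1, 2.5, 5, 10 and 20%, alongside medium. Run both ELISAs neat, 1:5 and 1:25. Decide beforehand how much deviation your control variability allows, then keep the highest percentage whose blank-to-medium ratios comply.

Should none comply, extract in medium or pilot full-thickness tissue with complete saliva. Tissue seems to have no consistent IL-8 response, although its IL-6 can drop. Each pairing of recipe and model therefore needs its own blanks. Adjusting calcium or osmolality is unproven, as the cause is unknown.

In the main run, give every dose the same total saliva and divide by the matching blank. Report concentrations and background as well. Measure nicotine if you strengthen the extract, and include a known inflammatory stimulus in the vehicle. Little is known about donor variation, so repeat with other donors.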